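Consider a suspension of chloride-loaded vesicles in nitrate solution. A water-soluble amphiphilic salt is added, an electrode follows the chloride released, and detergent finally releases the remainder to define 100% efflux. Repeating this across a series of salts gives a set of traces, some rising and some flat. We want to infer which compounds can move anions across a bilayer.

Efflux requires a compound both to reach the membrane and to move ions once there. A self-associating salt may arrive as single molecules or as aggregates, depending partly on its stock. Each trace therefore describes a compound together with its delivery, and a flat trace cannot tell us which failed.

Since salts that transport from DMSO can appear inactive from plain water, it follows that DMSO should be the default and that aqueous negatives need retesting from it. Use 5 mM stocks in neat DMSO, added directly.

The amount required is the dose fraction times the amount of lipid, so:

Aliquot volume = (mol%/100) × lipid concentration × suspension volume / stock concentration.

Thus 10 mol% in 5 mL of 1 mM lipid takes 100 µL. Because concentration can alter aggregation, raise doses by volume. Because DMSO can cause leakage, subtract matched blanks and let them set the ceiling.

This argument cannot predict which solvent will work. Evidence is limited and mixed, and 95:5 water/ethanol can match DMSO in a pH-gradient assay, for unknown reasons. Compare all three solvents at one dose on one vesicle batch, and report stock solvent and concentration.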